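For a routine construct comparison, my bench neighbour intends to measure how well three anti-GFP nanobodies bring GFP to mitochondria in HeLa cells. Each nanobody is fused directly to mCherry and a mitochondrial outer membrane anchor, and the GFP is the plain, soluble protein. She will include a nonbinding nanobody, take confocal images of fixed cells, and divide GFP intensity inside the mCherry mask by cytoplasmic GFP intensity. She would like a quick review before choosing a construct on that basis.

The analysis suits the experiment. Intensity inside a mask becomes misleading when a protein gathers next to the organelle, as the membrane-trafficked protein RalA does beside mitochondria in human cells given CCCP. The arriving signal then lies outside the measured area.

Here the binding site and the red marker are parts of one molecule. Plain GFP diffuses freely and does not ride on vesicles, and once captured it sits within nanometres of the mCherry that defines the mask. That is far below confocal resolution of roughly 200–250 nm. Captured GFP therefore coincides with the marker however the mitochondria are shaped or distributed.

She should threshold mCherry by the same rule in every sample, subtract the cell-free background from the GFP channel, and calculate her mitochondrial-to-cytoplasmic ratio in cells with comparable expression. Randomly chosen fields from independent transfections provide the comparison with the nonbinding control. She can go ahead as planned and choose the nanobody that raises the ratio most.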